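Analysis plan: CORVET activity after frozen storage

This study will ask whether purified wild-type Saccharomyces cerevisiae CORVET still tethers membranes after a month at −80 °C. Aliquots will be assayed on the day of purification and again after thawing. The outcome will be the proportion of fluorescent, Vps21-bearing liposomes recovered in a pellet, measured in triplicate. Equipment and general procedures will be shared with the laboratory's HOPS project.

The HOPS project's lipid recipe will not be adopted. CORVET requires high PI3P and a suitable background for efficient tethering, while HOPS is comparatively indifferent. On low-PI3P liposomes, both fresh and thawed CORVET could appear inactive, leaving the storage question unanswered.

1. Liposomes will contain 10 mol% PI3P. The other components, in mol%, will be the dilinoleoyl forms of PC (37.6), PE (18), PS (4.4) and PA (2), together with soy PI (18), ergosterol (8), dipalmitoyl CDP-diacylglycerol (1) and fluorescent PE (1). Palmitoyl-oleoyl and simple dilinoleoyl PC/PE backgrounds are excluded, as both fail despite high PI3P.

2. Vesicles will be extruded to 100 nm and given prenylated, GTP-loaded Vps21 at 1:1,000 protein to lipid.

3. Reactions of 100 nM CORVET and 0.17 mM lipid will be pelleted after 10 minutes at 27 °C.

4. Each session will include buffer-only and Vps21-free controls. Only signal above both will be scored as Rab-dependent and compared between dates.

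5. Any proposal to reduce PI3P will first be tested against 10 mol% in this background, with PC adjusted, one protein preparation, replicates and both controls per level. The reduction will be accepted only if the two tether equally and clearly above controls. If 10 mol% is clearly better, it will stay. Failure at both levels will prompt checks of lipid quality, Vps21 loading and CORVET integrity.

The lipid requirement is established, but its cause is not. CORVET may recognise PI3P itself along with loose lipid packing. Alternatively, it may need strong negative charge on a loosely packed membrane, to which PI3P would contribute. Step 5 can show whether extra PI3P helps, but cannot separate these explanations. The recipe works under either, so the design is unaffected. Storage will be assessed on the full mixture with 10 mol% PI3P.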